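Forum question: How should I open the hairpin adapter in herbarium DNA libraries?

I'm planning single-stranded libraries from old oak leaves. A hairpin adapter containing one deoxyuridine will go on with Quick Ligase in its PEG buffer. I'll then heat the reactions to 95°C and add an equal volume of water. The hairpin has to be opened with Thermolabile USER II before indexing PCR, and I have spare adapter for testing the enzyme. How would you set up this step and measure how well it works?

Best answer: Purify the ligation and digest in CutSmart. Added straight to a heated, twofold-diluted Quick Ligase reaction, USER II cuts only about a tenth of the ligated product, for an unknown reason. Your spare adapter won't warn you, since it is cut almost completely in fresh ligation buffer.

Bring 10 µL of ligation to 50 µL with water, clean it on an RNA Clean & Concentrator column, and elute in 10 µL. To each 5 µL of eluate, add 3 µL water, 1 µL 10× CutSmart and 1 µL USER II (1 U/µL). Incubate for 15 minutes at 37°C.

Together, these steps give about 85% cleavage. Column loss is around 10% for picomoles of a roughly 100-nt product, so measure recovery separately for scarce leaf DNA.

To measure opening, ligate a defined-length oligo under your real conditions, including heat. Compare direct digestion, direct digestion with 1× CutSmart, and the column route on a denaturing gel, each beside a matched no-enzyme control. From the intact ligated band, calculate 1 − (treated/untreated). Keep the column unless a direct route cuts well.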